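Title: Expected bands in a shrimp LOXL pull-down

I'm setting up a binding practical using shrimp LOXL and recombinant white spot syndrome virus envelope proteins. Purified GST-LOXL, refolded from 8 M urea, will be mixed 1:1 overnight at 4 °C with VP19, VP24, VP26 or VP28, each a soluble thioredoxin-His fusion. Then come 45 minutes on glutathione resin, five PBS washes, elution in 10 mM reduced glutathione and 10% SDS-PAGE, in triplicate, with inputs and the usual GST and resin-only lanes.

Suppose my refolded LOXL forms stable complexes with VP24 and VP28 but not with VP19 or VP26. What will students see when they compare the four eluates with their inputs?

Let's follow what puts a band on this gel. The stain reports any protein that survives five washes and comes off with glutathione. An envelope protein should get there only by riding on GST-LOXL, so we ask what else could carry it or prevent its arrival.

Could the tags create the binding? All four partners carry the same thioredoxin-His tag. If that stuck to LOXL strongly enough to survive washing, we would expect VP19 and VP26 to come down too. Capture by GST or the beads would appear in the GST and resin-only lanes. Tag binding therefore has no easy way to mimic a selective result, and gentle glutathione elution also leaves most aggregated material behind.

Could refolding cost us the signal? The resin needs folded GST, and a binding-competent LOXL domain does not guarantee that. However, GST generally regains useful activity once urea is removed, and we need only about a microgram of captured protein for a clear Coomassie band. Poor capture would be obvious, because the bait would be missing from every eluate. With good capture but no interaction, we would see bait alone. The partners, at roughly 30 to 45 kDa including tags, should run well below the bait, and a bait fragment would appear in all four eluates.

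So students should see GST-LOXL and the relevant envelope fusion in every input, and a similar GST-LOXL band in all four eluates. The VP24 and VP28 eluates will also contain a lower band aligned with the fusion in their inputs, probably fainter than the bait. The VP19 and VP26 eluates will show essentially bait alone. SDS separates the complexes, so there will be no shifted complex band. The GST controls should yield only GST at about 26 kDa, and the resin-only eluates should be essentially blank.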